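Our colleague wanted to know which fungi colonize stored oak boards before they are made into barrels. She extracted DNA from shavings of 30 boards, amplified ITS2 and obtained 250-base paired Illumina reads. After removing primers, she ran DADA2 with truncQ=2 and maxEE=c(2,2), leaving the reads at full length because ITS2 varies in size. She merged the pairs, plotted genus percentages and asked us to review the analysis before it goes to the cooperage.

Rerun every sample with Trimmomatic in paired-end mode, using SLIDINGWINDOW:5:20 after primer and read-through removal but before filtering. This cuts each read where its five-base mean quality first falls below 20. Keep pairs in which both mates survive.

She was right to avoid fixed-length truncation, but truncQ=2 removes almost nothing. In some fungi, including Trichoderma, forward-read quality can collapse midway. Those reads fail filtering or merging, so a board's main colonist could be missing from a plausible plot. Raising maxEE would still leave the bad tails that obstruct merging.

She should filter the trimmed pairs with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, relearn the errors, denoise and merge. For both versions, she should divide each board's merged count by its raw count, compare genus counts and proportions, and list newly detected genera.

If long amplicons disappear because their mates no longer overlap, she can trim more gently or analyze forward reads alone. How many fungi are affected is unknown, so cultures from the boards and a mock community would be useful checks.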